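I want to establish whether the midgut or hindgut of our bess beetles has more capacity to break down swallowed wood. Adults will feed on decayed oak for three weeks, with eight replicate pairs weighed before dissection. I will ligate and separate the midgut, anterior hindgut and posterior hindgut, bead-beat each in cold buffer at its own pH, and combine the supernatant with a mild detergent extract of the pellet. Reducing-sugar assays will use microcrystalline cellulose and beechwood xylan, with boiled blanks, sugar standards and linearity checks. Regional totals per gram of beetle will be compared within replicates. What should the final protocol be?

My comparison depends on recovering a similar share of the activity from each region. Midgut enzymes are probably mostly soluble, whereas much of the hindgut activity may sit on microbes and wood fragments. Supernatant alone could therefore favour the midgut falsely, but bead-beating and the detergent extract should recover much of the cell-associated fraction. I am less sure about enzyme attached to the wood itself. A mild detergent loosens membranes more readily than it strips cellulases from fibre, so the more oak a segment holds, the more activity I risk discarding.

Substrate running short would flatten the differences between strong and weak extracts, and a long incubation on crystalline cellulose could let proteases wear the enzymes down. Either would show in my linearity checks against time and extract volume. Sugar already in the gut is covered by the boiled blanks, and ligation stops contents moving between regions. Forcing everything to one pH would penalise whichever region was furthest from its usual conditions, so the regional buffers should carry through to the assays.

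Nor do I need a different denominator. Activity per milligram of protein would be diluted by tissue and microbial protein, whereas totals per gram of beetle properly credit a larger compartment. The numerator is less secure. Does grinding bring together enzymes and substrate that the living beetle keeps apart? Each segment includes its wall, yet midgut wood lies inside the peritrophic membrane, out of reach of enzymes in or on the epithelium. My homogenate would count those as capacity to attack wood. If the wall supplies more of the total in the midgut than in the hindgut, the ranking could even reverse, with every blank and linearity check looking normal. Only separating the fractions will tell me whether it does.

I will open each segment lengthwise in cold regional buffer, peritrophic membrane included, and gently wash all the fluid and oak into one tube, putting the wall in another before bead-beating. Both get the planned extraction and assays. I will also test the first pair's spent luminal pellets, and include pellets throughout if they retain appreciable activity. The eight comparisons will use luminal totals per gram, midgut against both hindgut parts combined, with wall activity listed separately.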